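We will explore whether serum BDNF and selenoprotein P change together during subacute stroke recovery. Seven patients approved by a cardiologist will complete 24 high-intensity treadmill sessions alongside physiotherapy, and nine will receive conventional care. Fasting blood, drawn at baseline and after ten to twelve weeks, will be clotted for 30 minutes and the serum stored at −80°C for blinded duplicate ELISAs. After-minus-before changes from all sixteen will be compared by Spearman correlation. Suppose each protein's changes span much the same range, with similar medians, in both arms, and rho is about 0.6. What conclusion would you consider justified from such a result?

With two arms pooled, my first question is whether treatment could have produced the correlation by shifting both proteins together, leaving two separate clouds of points. To generate a rho of 0.6 from otherwise unrelated changes, those clouds would need to be well apart on both axes. Your arms have similar medians and ranges for both proteins, so that explanation does not hold up, and the association must come mainly from differences among patients within the arms.

Next, consider what the assays see. Serum BDNF is mostly released from platelets during clotting, so it depends on platelet count and handling, while selenoprotein P comes mainly from the liver and responds to selenium status and inflammation. Release of BDNF may be incomplete at 30 minutes, but you use the same interval throughout, and residual variation should mostly weaken a correlation with a protein that is already circulating. It does mean you cannot read the result as a change in brain BDNF.

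A shared change in plasma volume could move both concentrations together. In fasting samples, however, this is likely to be a matter of several percent, and would matter only if the protein changes were similarly small. Albumin or haematocrit would reveal it if so. If the proteins were unrelated, you would expect rho near zero, with a value as extreme as 0.6 arising in only roughly one or two of every hundred studies this size.

You would be justified in concluding that changes in serum BDNF and selenoprotein P were positively associated in these sixteen patients, and that this is not explained by pooling the arms. The strength is imprecise, with a rough 95% interval of 0.1 to 0.85, so present it as exploratory. It does not show that either protein regulates the other, or that treadmill training caused the changes.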